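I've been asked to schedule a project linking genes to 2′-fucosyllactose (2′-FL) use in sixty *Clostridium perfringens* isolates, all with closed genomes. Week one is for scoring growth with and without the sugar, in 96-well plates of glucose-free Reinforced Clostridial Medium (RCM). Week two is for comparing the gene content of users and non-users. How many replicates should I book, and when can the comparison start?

People usually fear that assembly gaps will pass for missing genes, but these genomes are closed.

The weaker link is that the whole analysis inherits labels assigned under a single set of conditions. If those conditions keep an ability from appearing, the errors all run in one direction. More replicates won't average them away, and the statistics downstream will treat them as biology.

My labels would come from RCM, where this species can look indifferent to 2′-FL despite consuming it in yeast-Casitone medium. That rests on slim evidence and has no established explanation, so I can't predict how many of the sixty would be affected. Possibly the entire panel would look negative. I might then conclude that the GH95 fucosidase has nothing to do with use, or hunt for defects in perfectly good genes. Glucose controls could look excellent throughout.

I'll book triplicates in each of the two media, with 1% 2′-FL and 48-hour runs. Each medium gets no-sugar, glucose and uninoculated controls, plus a known user. Week two now goes to thin-layer chromatography of the supernatants and to acid measurements, so that "user" means sugar loss with extra growth or fermentation in at least one medium.

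For any remaining negative with intact GH95, I'll check for a signal peptide and for a fucosyllactose transporter, binding protein included. Either would justify another medium, so I'll hold week three for those retests. The gene comparison can start in week four, leaving out any isolate whose only evidence is a flat curve in one broth.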